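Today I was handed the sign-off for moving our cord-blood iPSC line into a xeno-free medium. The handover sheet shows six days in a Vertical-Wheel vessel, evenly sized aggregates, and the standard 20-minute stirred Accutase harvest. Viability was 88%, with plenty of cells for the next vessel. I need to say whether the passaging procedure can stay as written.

That 88% describes only cells that reached the counter. Half could have lysed unseen, so I need a starting total.

Next harvest, I'll pull 3 mL of suspended culture, pellet it, and digest it gently in 1 mL Accutase for the same 20 minutes. One third of that concentration, times the remaining culture volume, is my denominator. I'll compare the fraction harvested with our old medium's.

If it falls well short, I'll suspect shear before overdigestion, since enzyme times match. That would still be a hypothesis, which I'd test with slower stirring before signing.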